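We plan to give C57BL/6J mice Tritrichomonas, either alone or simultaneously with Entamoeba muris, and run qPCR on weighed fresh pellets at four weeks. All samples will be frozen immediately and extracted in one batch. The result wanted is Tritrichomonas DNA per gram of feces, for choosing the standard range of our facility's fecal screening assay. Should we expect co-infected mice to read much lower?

Uneven storage would be most people's concern, but you are freezing and processing everything alike. This does resemble designs in which excreted organisms stand in for those still inside, and so conceal a loss. In this co-infection, fecal copies can remain steady while cecal burden falls, perhaps because mucus-associated protists are underrepresented. Anyone explaining ileal tuft transcripts needs the cecal number, for which ileal qPCR and cecal succinate are poor substitutes.

For that mistake to arise, feces must be representing something else. You want the concentration in feces itself, so pellets are exactly the right sample.

Expect broadly similar readings in both groups, although the evidence is limited. Extract about 150 mg, run amplicon standards from 10⁷ copies downward, and choose a range that brackets your samples. Report the values as copies per gram of feces.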